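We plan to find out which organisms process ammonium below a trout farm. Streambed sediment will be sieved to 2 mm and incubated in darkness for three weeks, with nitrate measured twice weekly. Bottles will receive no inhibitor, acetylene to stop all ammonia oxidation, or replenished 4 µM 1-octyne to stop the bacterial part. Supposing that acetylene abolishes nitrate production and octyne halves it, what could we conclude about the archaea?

Any conclusion rests on treating something switched off as though it were absent. Suppression often leaves a remainder, which is then mistaken for activity of another kind. In protein production, for instance, a vitamin uptake plasmid can help bacteria that lack the polymerase meant to transcribe it, possibly because faint transcription from many copies adds up.

Here the supposedly idle component is the bacterial population. Any nitrate it makes under octyne goes into the archaeal account, so a half share for archaea could really be almost none. Acetylene cannot decide the matter, since it stops both groups.

In stream sediment, a standard octyne dose can leave bacteria substantially active despite replenishment, for reasons that remain untested. The result would therefore establish only octyne-resistant nitrification, which may include bacteria. To go further, add a no-ammonium treatment and measure both groups' amoA marker genes by qPCR at the beginning and end of every treatment. Bacterial growth with nitrate production under octyne indicates escape. In that event, fit a growth and oxidation model to all treatments from this sediment, estimating the degree of inhibition before assigning either group a share.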